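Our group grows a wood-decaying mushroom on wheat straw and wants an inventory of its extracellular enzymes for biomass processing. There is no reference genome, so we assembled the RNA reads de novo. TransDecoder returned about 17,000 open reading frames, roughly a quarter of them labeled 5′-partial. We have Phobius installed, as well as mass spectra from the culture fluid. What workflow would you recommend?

Most people would run Phobius once and keep the proteins with signal peptides. That undercounts secreted enzymes, because TransDecoder can choose a start upstream of the real one or read in from the end of the transcript. With spurious residues in front of it, a signal peptide can be scored as a transmembrane helix. Repair the starts before you discard anything.

1. Submit every open reading frame to Phobius. Include the 5′-partial ones, which may contain whole proteins, and save the signal peptide positives.
2. Among the negatives, collect those with a helix beginning within about 70 residues of the N-terminus, even if they are labeled complete.
3. Locate the methionine nearest the helix on its upstream side, which leaves the hydrophobic core intact. Make it residue one and log the edit. Record proteins with no such methionine as unresolved.
4. Put the trimmed set through Phobius, keeping a revised start only when it produces a signal peptide.
5. Combine these rescues, flagged, with the saved positives. Now remove proteins that retain helices to obtain the soluble set.

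This procedure rests on limited practical experience, and the window is a guess. Plot the fraction rescued against the original helix position, and extend the window if rescues are still frequent near 70.

Because you are screening a whole proteome, watch for true membrane anchors that pass after trimming. Check that fungal homologs start near the chosen methionine, that the removed segment is not conserved, and that another predictor agrees on the cleavage site. Search your spectra against the untrimmed sequences too, since peptides from a removed segment argue against that edit.

Estimate what a single pass would have lost as rescued / (rescued + first-pass positives). The inventory will still miss enzymes whose signal peptides were never assembled and those exported without one.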